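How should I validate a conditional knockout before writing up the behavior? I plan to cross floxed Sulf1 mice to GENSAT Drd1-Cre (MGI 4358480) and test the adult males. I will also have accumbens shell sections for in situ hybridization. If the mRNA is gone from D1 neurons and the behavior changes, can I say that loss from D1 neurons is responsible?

**Best answer:** You also need to look at D2 neurons. In the adult male shell, this cross drops Sulf1 signal below threshold in most D2 cells along with most D1 cells, so confirming only the intended loss can mislead you.

Co-label the deleted exons, Drd1 and Drd2 in conditional, Cre-negative and germline-null mice, three of each. Process them together, set thresholds from the controls and nulls, and score both populations blind. Improve the assay if those references overlap. Compare dots per cell as well as percent positive. Selectivity means that D1 cells match nulls while D2 cells match controls.

Is there a guaranteed remedy if both fall? No. If sorted D2-only cells show widespread excision and tail DNA shows no germline deletion, the first thing to try is deletion restricted to adult D1 neurons. That approach is unproven and needs the same validation. If D2 DNA is largely intact, a new driver or new timing may not help.

Leave the D1-only claim out unless D2 expression holds up.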